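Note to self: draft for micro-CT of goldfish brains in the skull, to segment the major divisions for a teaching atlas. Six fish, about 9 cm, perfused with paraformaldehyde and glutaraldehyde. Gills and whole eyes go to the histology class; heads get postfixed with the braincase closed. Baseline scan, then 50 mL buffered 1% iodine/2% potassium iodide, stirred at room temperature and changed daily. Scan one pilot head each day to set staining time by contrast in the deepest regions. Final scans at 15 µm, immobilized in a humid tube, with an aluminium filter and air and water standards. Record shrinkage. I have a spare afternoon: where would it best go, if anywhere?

The brain is fixed through its own vessels before anyone starts dissecting, so it does not sit decaying behind bone while postfixative seeps in. By the time the gills and eyes come out, it is firming up and still supported by the skull. Their removal takes the retinas and outer optic nerves, but leaves the major divisions the atlas needs.

Next the head goes into iodine, and the closed braincase looks like the obstacle. Yet the iodine arrives at empty orbits and open gill chambers, with much of the overlying tissue gone and thin bone and nerve foramina ahead of it. Cutting a window might speed entry, but could nick the tectum or cerebellum and admit air. Muscle and the fatty tissue around the brain will consume stain along the way, which would matter in a single unchanged bath. With 50 mL stirred and replaced daily, the supply is renewed, and slow penetration simply appears in the pilot as a pale centre needing another day.

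The pilot does spend time out of the bath that the other five do not. That is small against days of staining, and it errs toward the others being slightly better stained, with similar body sizes keeping them comparable. Meanwhile the tissue will shrink somewhat, but buffering limits the acidification that aggravates this, and shrinkage is already being recorded. A modest loss of volume will not change which lobe a student is looking at.

In the final scan, the head is held still and kept humid, so drying and creep are covered. The filter reduces beam hardening from bone and iodine, and the standards make intensities comparable between sessions. At 15 µm, divisions a millimetre or more across span dozens of voxels, so finer sampling would add little to their outlines.

Nothing along that route needs the spare afternoon. Run the draft as it stands, with the braincase closed, and spend the time on something else.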